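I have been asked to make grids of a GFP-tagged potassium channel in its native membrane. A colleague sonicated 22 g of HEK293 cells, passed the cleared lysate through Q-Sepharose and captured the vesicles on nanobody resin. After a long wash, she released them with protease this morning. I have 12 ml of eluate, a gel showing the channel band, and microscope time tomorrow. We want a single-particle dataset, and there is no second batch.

With so little material, my instinct is to concentrate and freeze. But even well-washed resin can yield vesicles with contrast too poor for analysis. Protease, residual proteins and small fragments probably raise the background, and a spin filter concentrates whatever exceeds its cutoff. I need size exclusion first. The vesicles will run together in the void, while smaller material enters the beads and lags behind.

Working at 4 °C, I will reduce the eluate to 0.5 ml in a 100 kDa regenerated-cellulose filter, spin at 10,000g for 2 minutes, and inject onto a Superose 6 Increase 10/300 in elution buffer. I will pool the void peak near 8.5–9 ml, concentrate it to about 30 µl and freeze immediately. Later fractions stay on ice in case recovery is poor, since very small vesicles can trail.

The evidence for this step is only qualitative, and I cannot predict my losses. I will therefore also freeze some pre-column eluate at matched vesicle concentration, then compare contrast, distribution and 2D classes in similarly thick ice.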